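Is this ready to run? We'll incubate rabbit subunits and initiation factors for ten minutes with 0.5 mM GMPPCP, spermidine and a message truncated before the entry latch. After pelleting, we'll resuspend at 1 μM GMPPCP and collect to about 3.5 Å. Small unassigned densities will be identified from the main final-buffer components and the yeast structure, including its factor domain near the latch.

Your candidate list reflects only the last solution, although an unoccupied binding site will have been through a much richer one. What a site collects early may remain through later steps, and if it isn't listed, it gets another molecule's name.

Here the latch, lacking mRNA, could hold GMPPCP, which your rules would label as a piece of factor. That would suggest a function with no basis.

Keep the bench protocol, but list every reagent at its highest concentration. GMPPCP may survive pelleting and a nominal 500-fold dilution, although nobody knows how often. For isolated, nucleotide-sized latch density, fit it before the yeast domain, then compare spermidine and ions, refining against one half-map and testing against the other. Leave ambiguous density unmodelled. If GMPPCP fits convincingly, call it a probable product of reconstitution and state the 0.5 mM used.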